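Bleach a spot in a nucleus containing fluorescent influenza polymerase, and one mutant unable to bind RNA caps refills it unusually fast. Yet another moves normally. The fast one has also lost contact with a host enzyme, which probably explains part of its speed.

In yeast, removing a protein's lysines lets it escape disposal after stalling on a ribosome, so that it can aggregate. But lysine-free GFP accumulates poorly, possibly through misfolding, and plain extracts show no aggregates. Both alterations do more than their designers ordered.

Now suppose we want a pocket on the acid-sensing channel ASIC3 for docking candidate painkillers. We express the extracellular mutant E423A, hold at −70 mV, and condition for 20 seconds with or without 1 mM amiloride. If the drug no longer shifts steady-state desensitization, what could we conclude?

Drug binding is our cap binding, the thing we meant to remove. Desensitization is our host contact, the thing we assumed intact. But E423A itself moves the midpoint by half a pH unit or more. It may disrupt gating, and we could be docking into the wrong pocket.

So conclude only that the residue matters. Inspect drug-free gating, then test each drug effect in wild type at −70 and +50 mV. No analogy could give you the outcome: slowed desensitization persists at positive voltage, while the steady-state shift nearly disappears as block weakens. That shift probably involves the pore, so cross-check it with the pore mutant G445C, coexpressed with wild type.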